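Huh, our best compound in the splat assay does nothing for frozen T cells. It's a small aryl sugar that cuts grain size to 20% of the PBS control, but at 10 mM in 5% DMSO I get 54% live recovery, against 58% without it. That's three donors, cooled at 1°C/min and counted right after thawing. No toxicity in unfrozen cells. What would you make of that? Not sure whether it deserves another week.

I'd give it one more week, with a firm stopping rule. With three donors, 54% against 58% is no detectable difference, and that is common for a good splat hit. The assay measures ice growth in buffer, which may not be what is killing your cells.

These are the explanations I'd consider, likeliest first:

- Recrystallization isn't the limiting injury. With 5% DMSO and a fast thaw, there may be little for it to prevent. Try 2.5% DMSO and, separately, deliberate warming, such as three cycles from −80°C to −20°C.
- The count is too early. Many T cells that exclude dye at thaw die overnight, so a benefit could be hidden. Count again at 24 hours, as absolute live cells per cell frozen.
- The dose is too low in your medium. If the splat result came from a higher concentration, or protein binds the compound, 10 mM may do little. Repeat the splat in the actual freezing medium against medium alone, annealing colder if the DMSO leaves too much liquid.
- It isn't reaching the damage. A compound that stays outside can't control intracellular ice, though that should be modest at 1°C/min. With red cells, an aryl sugar can need a few minutes at room temperature to help, and longer isn't necessarily better. That may not hold for T cells, but if you mix cold, compare 0, 10 and 30 minutes at room temperature before chilling and adding DMSO, each with a matched control.

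Do the splat first, since it takes an afternoon. Then freeze the same three donors with 0, 10 and 20 mM compound in both 2.5% and 5% DMSO, giving a second set of the 5% vials the warming cycles. Include 20 mM glucose as an osmotic control and an unfrozen toxicity check at the higher dose. A thermocouple in a dummy vial will tell you whether the cycles really reach −20°C.

Continue if you gain about ten points at 24 hours in all three donors. A benefit only after warming would still be useful for shipping and storage. If everything is flat, drop it for T cells and consider red cells in low glycerol, where recrystallization matters more.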